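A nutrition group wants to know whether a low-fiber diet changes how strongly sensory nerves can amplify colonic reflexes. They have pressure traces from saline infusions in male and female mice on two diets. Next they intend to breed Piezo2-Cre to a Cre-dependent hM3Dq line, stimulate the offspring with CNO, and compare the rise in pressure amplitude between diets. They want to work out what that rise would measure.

A quick reading would credit any female pressure change to colonic nerves, when it could come from an animal struggling to breathe. The design follows from tracing how the signal arises.

Pressure amplitude reflects the colon's response to filling. The change after CNO reflects every cell that carries hM3Dq and meets the drug. In this cross, that means the Piezo2 lineage throughout the body, including lung afferents, the likely but unproven source of trouble.

The experimenter can therefore vary dose, route or expression. Dose offers no established window: the 1–3 mg/kg that males tolerate kills females, and labored breathing appears above roughly 0.01 mg/kg. Intrathecal delivery also causes dyspnea. That leaves expression, which can be made to require both Cre and a projection to the colon.

1. Assign Piezo2-Cre mice of both sexes, without the hM3Dq allele, to each diet.
2. Dilute about 5 µL of retrograde AAV-hSyn-DIO-hM3Dq-mCherry into 20 µL of saline, adjusting the amount by pilot labeling.
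3. Inject the colonic muscle at four sites along a 1 cm segment about 3 cm from the anus, avoiding lumen and vessels.
4. Allow two months for expression.
5. Record a baseline, inject 2 mg/kg CNO intraperitoneally, and monitor breathing.
6. Record again within one to two hours. That interval comes from transgenic males, so check it with a time course.
7. Verify mCherry in T13–L2 and L6 ganglia and its absence from L4. Ideally, inspect vagal and upper thoracic ganglia too.
8. Subtract each animal's baseline amplitude from its amplitude after CNO. Compare diets within each sex, and test the sex-by-treatment interaction.

Males on the control diet serve as positive controls. If they respond and well-labeled females do not, the difference may be biological and does not itself justify more CNO. The supporting evidence is thin and does not address diet, so report confidence intervals and allow for modest female effects.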